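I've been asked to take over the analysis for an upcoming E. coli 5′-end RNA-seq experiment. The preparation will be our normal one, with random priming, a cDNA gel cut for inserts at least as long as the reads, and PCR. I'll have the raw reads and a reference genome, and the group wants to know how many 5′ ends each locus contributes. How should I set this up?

Normally I'd require full-length matches, but that throws away reads containing 3′ adapter, and I should expect roughly half to contain it despite the gel. Loci with mostly short inserts would look weak. That estimate has just one data set behind it, so I'll search our raw reads for adapter first. If it's common, I'll collect exact matches and repeatedly shorten the leftovers by one 3′ base, initially down to 14–16 nt. Then I'll count 5′ positions by strand and matched length, keeping lengths where real reads clearly outmap shuffled ones.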